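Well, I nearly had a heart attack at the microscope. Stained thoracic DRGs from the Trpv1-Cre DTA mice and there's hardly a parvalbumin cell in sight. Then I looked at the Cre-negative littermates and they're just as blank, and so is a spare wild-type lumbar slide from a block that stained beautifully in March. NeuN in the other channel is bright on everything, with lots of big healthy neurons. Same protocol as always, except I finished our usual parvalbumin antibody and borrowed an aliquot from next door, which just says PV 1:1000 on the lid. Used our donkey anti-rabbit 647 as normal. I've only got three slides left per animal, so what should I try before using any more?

The borrowed antibody probably isn't rabbit, so your secondary can't see it. Common parvalbumin antibodies are also raised in mouse, goat and guinea pig, and the blank wild-type slide points to staining rather than cell loss.

Ask next door for the host and catalogue number. Then soak the coverslip off that wild-type slide in PBS and add the matching 647 secondary for one to two hours, since the primary should still be bound. If it works, rescue your other stained slides the same way. If it shares a host with your NeuN antibody, though, both are already in that channel and you'll need a different pairing.

If it is rabbit, or the rescue fails, reorder your usual antibody and test it with fresh secondary on the March block before touching the remaining slides.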